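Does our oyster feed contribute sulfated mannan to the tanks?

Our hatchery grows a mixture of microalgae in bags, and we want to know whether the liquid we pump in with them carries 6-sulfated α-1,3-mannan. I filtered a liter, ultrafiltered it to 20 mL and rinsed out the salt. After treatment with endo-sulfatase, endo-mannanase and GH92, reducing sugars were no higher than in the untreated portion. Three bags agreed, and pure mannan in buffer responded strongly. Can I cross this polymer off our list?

Best answer: You can't yet. Your positive control shows that the enzymes work in buffer, but in concentrated algal exudate they can be completely inactive. Ultrafiltration keeps the accompanying polymers, some of which may bind the enzymes. Nobody has identified the inhibitor, and the evidence is a qualitative observation in diatom material, so test your feed as follows.

1. Bind fresh filtrate to an anion-exchange column. This is the change that matters most. Try washing with 1.35 M NaCl and eluting with 2.5 M. Because your mixture is uncharacterized, save a series of salt steps and acid-hydrolyze a little of each to see where the mannose is. Desalt those fractions.

2. Incubate them with an excess of the three enzymes, at 0.01–0.1 mg/mL. Use 10 mM MOPS at pH 7.5 with 0.5 M NaCl, plus sea salts for calcium. Keep an untreated portion again.

3. Stay with reducing sugars, for example by PAHBAH. Digestion yields mainly mannose-6-sulfate, which a mannose kit would miss unless you added an exo-acting sulfatase for that sugar. To confirm a positive, look on a fluorophore-assisted gel for a ladder from the two endo-enzymes that becomes the sulfated monomer with GH92.

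4. Subtract the untreated reading and use a curve of digested pure mannan to obtain the mass in the whole eluate. Divide by the volume of feed filtrate used and by fractional column recovery. Measure that recovery with a known load, expecting around 0.8. Treat the concentration as provisional, since quantification is established for just one species.

5. If a fraction is negative, give it and plain buffer the same dose of pure mannan and digest both. Purify further if the fraction gains less signal.

Only a purified sample that passes this check earns "not detected," and that says nothing about other mannan structures. Log your three bags as inconclusive.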